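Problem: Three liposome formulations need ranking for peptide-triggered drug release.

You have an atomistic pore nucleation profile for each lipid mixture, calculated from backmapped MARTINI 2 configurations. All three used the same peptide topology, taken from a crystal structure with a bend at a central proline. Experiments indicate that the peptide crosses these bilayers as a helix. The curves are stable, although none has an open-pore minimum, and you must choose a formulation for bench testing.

The usual approach is to pick the lowest nucleation cost, but these costs may reflect how the peptides entered the pore. A bend assigned as a turn becomes a coarse-grained hinge, allowing U-shaped peptides that outlast atomistic sampling. They can raise a stable curve by tens of kJ/mol and erase its pore minimum. The error can vary with lipid composition, so it need not cancel in a ranking.

To diagnose this, count the U-shaped and spanning peptides in each pore, both before and after backmapping.

To fix it, mark the entire peptide as helical, including the proline, and rebuild every system. Allow 5 µs for peptides to line the restrained defect, especially in thick or cholesterol-rich bilayers. Recalculate three replicas and a bare control per mixture, then rank only differences larger than the replica scatter.

This remedy has not worked uniformly across laboratories, and a lower cost is not automatically correct. Keep the hinged ranking as a separate sensitivity test, and compare both rankings with dye release.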